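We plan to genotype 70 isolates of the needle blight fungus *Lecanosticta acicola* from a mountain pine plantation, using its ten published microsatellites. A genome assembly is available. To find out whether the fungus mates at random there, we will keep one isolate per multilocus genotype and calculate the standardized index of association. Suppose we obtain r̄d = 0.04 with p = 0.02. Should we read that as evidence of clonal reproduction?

Each marker reports the length of DNA between two primers. For every pair of haploid isolates, let dⱼ be 1 if they differ at marker j and 0 otherwise. Their total distance is D = Σdⱼ, so

Var(D) = ΣVar(dⱼ) + 2ΣCov(dⱼ, dₖ).

Standardizing the covariance term, with sums over marker pairs, gives

r̄d = ΣCov(dⱼ, dₖ) / Σ√[Var(dⱼ)Var(dₖ)].

Random mating keeps covariances near zero for unlinked loci. But primer pairs that amplify overlapping DNA yield markers inherited together, even through sex. Their covariance is likely to be positive, lifting r̄d. The formula cannot say how far, since separate repeats might mutate fairly independently.

The sum should therefore exclude such pairs, which means finding them. Align the markers to the assembly with blastn. Evidence from a single assembly places MD11 within MD1 and MD6 partly across MD10.

The natural first remedy is one marker per pair. Because genotypes depend on the markers used, redefine them, clone-correct, and run 999 permutations, then swap the retained members. If significance vanishes, drop two unrelated markers from the full ten to gauge lost power. Withhold the clonal reading unless it survives pruning.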